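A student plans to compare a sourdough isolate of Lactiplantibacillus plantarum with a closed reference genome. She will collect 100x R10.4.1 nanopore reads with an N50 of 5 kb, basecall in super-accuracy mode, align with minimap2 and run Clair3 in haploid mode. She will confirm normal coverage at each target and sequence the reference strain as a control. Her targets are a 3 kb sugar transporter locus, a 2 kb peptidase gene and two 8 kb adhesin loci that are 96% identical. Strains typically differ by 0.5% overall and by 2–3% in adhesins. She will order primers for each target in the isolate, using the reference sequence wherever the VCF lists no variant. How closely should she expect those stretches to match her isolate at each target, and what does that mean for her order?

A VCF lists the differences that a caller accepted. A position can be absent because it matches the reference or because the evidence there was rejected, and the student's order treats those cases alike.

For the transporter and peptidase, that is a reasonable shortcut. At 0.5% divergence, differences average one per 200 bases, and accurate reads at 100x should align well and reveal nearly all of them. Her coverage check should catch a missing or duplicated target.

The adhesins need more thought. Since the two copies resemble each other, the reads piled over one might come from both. What would keep them apart? Many of her reads will lie wholly inside an 8 kb locus, so their placement depends on the 4% of positions separating the reference copies. With the isolate itself differing by 2 to 3%, some stretches may fit the other copy as well or better. Misplaced reads would dilute a true variant with reference bases, and Clair3 in haploid mode could leave that mixed position out of the VCF.

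Neither control excludes this. Two loci can trade reads while keeping normal coverage, and the reference strain lacks the divergence that would mislead the aligner. An apparently unchanged adhesin site therefore risks carrying an unreported SNP, although we cannot say how often.

She should order the transporter and peptidase primers now and treat the adhesins as unresolved. For those, she should assemble her existing reads de novo, confirm that reads anchored in unique flanking sequence support each copy without mixed bases, and design copy-specific primers from that assembly.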